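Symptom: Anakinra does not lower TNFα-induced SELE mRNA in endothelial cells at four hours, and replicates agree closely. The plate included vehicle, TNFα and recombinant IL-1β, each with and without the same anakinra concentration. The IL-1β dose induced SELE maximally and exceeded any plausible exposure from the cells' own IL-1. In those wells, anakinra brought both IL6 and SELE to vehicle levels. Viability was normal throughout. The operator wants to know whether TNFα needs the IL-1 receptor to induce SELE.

Assessment: Accept the straightforward reading. These data support induction of SELE independently of the IL-1 receptor under the conditions tested.

An unchanged transcript can mislead when the antagonist has been checked only against some other gene. Two genes served by one receptor may saturate at very different ligand concentrations, so a trace of remaining activity can keep one fully on after the other has collapsed.

Here, however, SELE itself fell to vehicle levels in the wells given IL-1β and anakinra. That challenge was fully inducing and covered what the cells could plausibly supply, and toxicity does not explain the fall. The blockade was therefore strong enough for the very gene being judged.

Action: Keep the present anakinra concentration and complete the usual analysis, with no further titration. Report the ratio of TNFα-induced SELE with and without anakinra, give its confidence interval, and show the IL-1β wells beside it. Confine the claim to this receptor, these cells and four hours, since receptor blockade does not test any action of IL-1 inside the cell.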